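# Fibronectin selection of human nasal septal cartilage cells

When isolating cells for cartilage engineering, people expect 20 minutes on fibronectin to capture a small, superior progenitor fraction, a few percent of the digest or less. With fresh adult human septal cartilage digested in pronase and collagenase, about half the cells attach.

Under 1% of fresh cells stain for the presumed progenitor marker CD49e, whereas about two thirds stain for its integrin partner, CD29. The likely reason for the high yield is that ordinary chondrocytes also bind fibronectin, although nonspecific sticking could contribute and digestion could mask CD49e.

By first passage, most cells are positive for CD44 and CD90, whether attached, unattached or unsorted. These standard stem cell markers rise in culture, so positivity does not show enrichment.

Around first passage, attached cells have no detectable advantage over unsorted cells in short-term growth. After three weeks in alginate without chondrogenic supplements, neither fraction, alone or mixed, outperforms unsorted cells in glycosaminoglycan content or cartilage gene expression. Whether this holds for individual clones, long expansion or growth-factor-supplemented culture isn't established.

The fractions are not necessarily interchangeable. Evidence conflicts on whether unattached cells can form bone and fat, and on collagen expression, including whether attached cells express more or less type II collagen than unsorted cells.

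Selection remains reasonable for articular and meniscal cells, where it can improve growth or matrix production.

Results with fibronectin selection differ between labs, so check its value in your own system.

1. **Check the yield.** Plate fresh digest on fibronectin-coated and BSA-coated wells for 20 minutes, wash, and count the attached cells. About half attaching on fibronectin, with few on BSA, indicates widespread fibronectin binding. Similar counts on both suggest nonspecific sticking.

2. **Plan the culture area.** If attachment is high, first try planning for 55%, allowing 35–70%, and recalibrate with your first digests. If it is low, plan from your own figure.

3. **Start with parallel controls.** Culture attached, unattached and unsorted cells from the same donor, measuring markers in the fresh digest and at first passage. Changes shared by all three point to culture. Changes specific to attached cells could reflect selection or fibronectin exposure.

4. **Compare function directly.** Measure matrix production, type I and type II collagen expression, and bone, fat and cartilage differentiation in all three populations.

Use the unsorted digest by default for septal cartilage engineering, because it shows no detectable disadvantage in monolayer growth, or in glycosaminoglycan content and cartilage gene expression in alginate. Keep fibronectin selection only if it beats unsorted cells on the outcome you need.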